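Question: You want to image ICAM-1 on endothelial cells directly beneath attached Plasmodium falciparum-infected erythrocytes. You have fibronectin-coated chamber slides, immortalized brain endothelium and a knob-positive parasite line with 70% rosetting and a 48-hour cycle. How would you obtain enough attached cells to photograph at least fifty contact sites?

Model answer: The surface that must attach is already occupied by other partners. Obstructed sites bind poorly however plentiful they are, as when a sugar chain keeps an antibody off abundant HIV envelope protein. Here, uninfected erythrocytes probably screen the adhesin, so adding trophozoites for an hour could leave almost nothing to image. Purifying them fails because they then aggregate with each other.

I would add unpurified rings, which can reach the monolayer before rosettes form, at 5% parasitemia and 1% hematocrit without heparin, and coculture overnight. Since the benefit varies between laboratories, I would check it against a one-hour trophozoite slide. The contacts are fragile, so before fixing I would invert both slides on supports in warm, bicarbonate-free RPMI for 30 minutes, letting unbound cells fall away.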